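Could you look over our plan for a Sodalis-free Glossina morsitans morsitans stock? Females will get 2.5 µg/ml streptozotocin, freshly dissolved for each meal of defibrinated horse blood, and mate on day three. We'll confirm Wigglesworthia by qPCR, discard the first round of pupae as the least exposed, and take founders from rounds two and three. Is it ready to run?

The drug is unstable in solution, but making it fresh takes care of that.

What catches my eye is that you throw away early output and rely on later output, with only a bacterial count as assurance. Treatments can damage the host without disturbing its bacteria, and an early success may come before the damage shows.

For you, the first pupae and a normal qPCR would both suggest that all was well, and you would discard the only offspring you were going to get.

So change two things first. From 2.5 to 20 µg/ml, streptozotocin atrophies the ovaries and prevents a second deposition even with Wigglesworthia unaffected, probably by acting on the fly. Drop to 0.5 µg/ml in every meal from emergence, at which females keep breeding and produce cleared young. Also keep every round of pupae separately, letting qPCR and culture pick the founders, while you compare larvae per surviving female with untreated controls through round two at least.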